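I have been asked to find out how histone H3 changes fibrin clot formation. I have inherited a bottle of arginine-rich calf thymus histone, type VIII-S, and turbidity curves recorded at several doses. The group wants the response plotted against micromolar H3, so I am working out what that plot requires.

Ordinarily I would divide mg/L by 15.3, but that assumes the powder is H3. Tryptic LC-MS/MS indicates mainly H4 and H2 variants, with little H3. That evidence comes from one laboratory, so I will check our lot by LC-MS/MS and a gel against purified standards. Turbidity and fiber thickness vary too much to identify it. My axis will read mg/L of mixed core histones, with the lot number in the legend. To answer the H3 question, I need recombinant or individually purified H3.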